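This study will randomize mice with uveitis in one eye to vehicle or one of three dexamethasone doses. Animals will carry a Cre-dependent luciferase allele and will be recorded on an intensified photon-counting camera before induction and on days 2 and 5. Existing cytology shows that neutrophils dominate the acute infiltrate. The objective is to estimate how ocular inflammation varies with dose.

We will use LysM-Cre as the driver, because the more neutrophil-specific S100A8-Cre can yield no consistent contrast between eyes in live mice. Surrounding tissue contributes strong, fluctuating light whichever detector records it. The endpoint will therefore be diseased eye flux minus fellow eye flux, divided by head fur flux from that recording. As the driver preference is only lightly supported, enrollment will await a pilot showing that this endpoint exceeds baseline and sham values in intact animals and follows flow cytometry, which will also supply the neutrophil percentage.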